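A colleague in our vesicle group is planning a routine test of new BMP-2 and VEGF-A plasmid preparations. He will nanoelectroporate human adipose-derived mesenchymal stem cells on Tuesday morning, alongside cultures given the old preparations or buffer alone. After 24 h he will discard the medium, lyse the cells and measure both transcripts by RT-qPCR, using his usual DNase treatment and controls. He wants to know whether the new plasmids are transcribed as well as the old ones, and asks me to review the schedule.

Cellular mRNA stays high for more than a day after these cells are nanoelectroporated with such plasmids. A lysate made at 24 h therefore falls within the period of strong expression, and his schedule is sound.

A day's wait does cause trouble when the product is mRNA-loaded extracellular vesicles. Their mRNA peaks at about 8 h and falls rapidly, ahead of the peak in particle release, so late vesicles dilute the preparation. That is why vesicle batches are collected over the first 16 h, and why strong expression in cells is no evidence of good loading.

He, however, is discarding the medium. His question concerns transcript inside the cells, and that is exactly what he will measure. Whatever makes vesicle cargo fall, it leaves cellular mRNA high at the time he samples.

His usual procedure applies:

1. Porate matched cultures with equal amounts of old or new plasmid, or with buffer, using the same pulse settings so that the preparations are compared fairly.
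2. Return all cultures to 37 °C for 24 h.
3. Remove the medium, rinse the cells, lyse them and extract total RNA.
4. Carry out the routine DNase treatment and reverse transcribe equal amounts of RNA, with the customary reactions lacking reverse transcriptase to show any plasmid signal.
5. Run qPCR for BMP-2, VEGF-A and his reference gene. The buffer cultures show the cells' own background expression.
6. Subtract the reference Ct from each target Ct to obtain ΔCt. Then subtract the old preparation's ΔCt from the new one's to obtain ΔΔCt. For assays that double their product each cycle, expression relative to the old preparation is 2^(−ΔΔCt), and a value near one means similar expression.

I would approve the plan as written. He should porate on Tuesday morning and lyse the cells at the same hour on Wednesday.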